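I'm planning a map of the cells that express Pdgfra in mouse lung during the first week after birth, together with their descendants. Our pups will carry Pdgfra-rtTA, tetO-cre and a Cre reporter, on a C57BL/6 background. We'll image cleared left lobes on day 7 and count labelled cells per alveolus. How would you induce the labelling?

Your count will stand for an entire population, so it depends on how thoroughly the inducer gets to it. Cells that escape a treatment still do their jobs, but drop out of the tally. Nor does supplying a reagent guarantee its effect: cultured cells given a plasmid mixture often express only part of it, and nobody knows why.

For you, the weak link would be relying on the mother. Newborns don't eat her chow, and her milk probably passes on too little doxycycline, leaving your map falsely sparse. Injecting her would still depend on milk.

So inject the pups themselves. One laboratory finds this much more efficient than chow alone, though it gives no figures. Keep the dam on ordinary food during pregnancy. On the day of birth, weigh each pup and give 100 mg/kg intraperitoneally through a 30-gauge or finer needle. At 10 mg/mL in sterile saline, that is 15 µL for a 1.5 g pup. Then feed the dam 625 mg/kg doxycycline chow through day 7, and check in your first litter what proportion of PDGFRα-positive cells carry the reporter.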